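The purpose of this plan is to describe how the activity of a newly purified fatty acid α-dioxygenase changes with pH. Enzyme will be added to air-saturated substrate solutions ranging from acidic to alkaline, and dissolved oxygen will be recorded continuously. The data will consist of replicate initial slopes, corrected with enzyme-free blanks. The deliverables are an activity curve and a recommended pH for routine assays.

**Buffer selection.** Every reaction will contain a single buffer. Phosphate and some sulfonate Good's buffers can severely depress α-dioxygenase activity, so a multicomponent system risks inhibiting the entire series. The depression can approach an order of magnitude and need not be uniform, which means normalized data may show a false optimum. Phosphate, PIPES, HEPES and MOPS are excluded initially, while MES and TAPS require validation.

The working buffers are 0.1 M acetate (pH 4–6), Tris (pH 7–9) and glycine (pH 9–10). Their twofold stocks contain, respectively, 1.64 g anhydrous sodium acetate, 2.42 g Tris base and 1.50 g glycine per 100 mL. The first two are adjusted with HCl and the third with NaOH, at assay temperature.

**Baseline.** A standard rate is obtained at 25 °C in pH 7 Tris with 2 mM myristic acid. Triton X-100 is fixed at 1% (v/v) because it markedly increases observed activity.

**Equal-pH controls.** The inhibition is unexplained and documented for few enzymes, so these controls are mandatory. Tris and glycine are compared at pH 9. Other candidates are dosed into the standard assay at constant pH and ionic strength, and fail if they cause a concentration-dependent decline exceeding replicate error. A mixture is admissible only if it reproduces single-buffer rates throughout the range.

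**Drift.** The pH is recorded on both sides of each run. For concentration C, capacity is 2.3 × C × f × (1 − f), where f = 1/(1 + 10^(pKa − pH)). The weak points, acetate at pH 6 and Tris at pH 7, offer about 12 and 17 mM per unit, which should be adequate against approximately 0.25 mM oxygen. Both are unreliable at pH 6.5.

**Reporting.** Buffers are displayed as distinct series, with offsets at common pH attributed to the buffer and never pooled. A narrow optimum is recommended only after replication in another buffer. The report will note that poor fatty acid solubility may lower the acidic points.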